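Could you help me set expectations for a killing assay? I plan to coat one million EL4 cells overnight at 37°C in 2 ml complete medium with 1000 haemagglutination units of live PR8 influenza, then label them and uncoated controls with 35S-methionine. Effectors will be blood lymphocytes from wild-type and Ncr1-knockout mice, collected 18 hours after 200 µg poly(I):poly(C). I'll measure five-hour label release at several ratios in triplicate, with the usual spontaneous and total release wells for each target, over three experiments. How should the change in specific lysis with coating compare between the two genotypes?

Let's start with the virus and follow it to the counts. A thousand haemagglutination units is ample for a million cells. Some virus stays on the surface, some enters cells and may direct new haemagglutinin synthesis, and most free virus leaves with the washes. Either route gives us surface haemagglutinin for Ncr1 to recognise.

Could infection kill the targets by itself? PR8 is unlikely to spread efficiently in EL4 cells in serum without trypsin, although even abortive infection can do some damage. Cells that die overnight incorporate almost no methionine, so they largely drop out when we label afterwards. Survivors may put label into viral instead of host proteins, or take up a different amount, but their own total release wells account for that.

During the five hours, label stays in cells, leaks out, or is released by killing. We subtract each target's spontaneous release and divide by its total minus spontaneous release. For illustration, killing 30% of the otherwise intact targets gives 37% raw release on a 10% background and 44% on a 20% background, and both correct to 30%. We would worry if spontaneous release climbed above roughly 30%, but the planned wells would show that, and independent target death cannot create a genotype difference.

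Finally, we follow the label released by effectors. Poly(I:C) activates NK cells in both genotypes, and knockout cells retain their other receptors and killing machinery. Infection could make targets somewhat more susceptible through those routes, but both genotypes share them, while only the wild type gains recognition of haemagglutinin through Ncr1.

We should therefore expect coating to raise specific lysis clearly with wild-type effectors and much less, or not at all, with knockout effectors. We compare coated minus uncoated lysis within each genotype at matched ratios, where the contrast should be clearest below the killing plateau.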